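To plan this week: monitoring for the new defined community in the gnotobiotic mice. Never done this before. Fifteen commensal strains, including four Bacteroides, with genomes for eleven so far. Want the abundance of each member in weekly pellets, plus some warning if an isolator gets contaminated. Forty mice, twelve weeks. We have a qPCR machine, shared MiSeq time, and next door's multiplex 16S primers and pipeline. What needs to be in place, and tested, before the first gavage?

I'd use strain-specific qPCR for abundance and 16S for contamination, since 16S may not separate the four Bacteroides.

1. Send the four remaining strains for genome sequencing now, and confirm every stock's identity and purity.

2. Check next door's primers against all fifteen for mismatches and distinguishable amplicons. Make sure their pipeline reports unmatched reads, or contaminants could vanish.

3. Design qPCRs against unique single-copy genes. Require 90 to 110% efficiency, a measured detection limit, and no signal from the other fourteen.

4. Test bead-beating extraction and both assays on a known mixture spiked into germ-free pellets. Include blanks, and an outsider at 0.1 and 1% to test the alarm.

5. Confirm each isolator is germ-free by aerobic, anaerobic and fungal culture, Gram stain and 16S qPCR against blanks.

6. Book capacity. The 480 pellets mean 7,200 reactions before replicates. If that is too many, sequence everything and reserve qPCR for total load and unresolved or rare members.

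7. Arrange to weigh and freeze pellets at minus 80, and save aliquots of each inoculum.

8. Agree the alarm rule, such as resampling whenever an unexpected sequence is absent from blanks. Sequence cage pools every week or two, with cultures covering MiSeq delays.

I'd hold the gavage until the mock community passes.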